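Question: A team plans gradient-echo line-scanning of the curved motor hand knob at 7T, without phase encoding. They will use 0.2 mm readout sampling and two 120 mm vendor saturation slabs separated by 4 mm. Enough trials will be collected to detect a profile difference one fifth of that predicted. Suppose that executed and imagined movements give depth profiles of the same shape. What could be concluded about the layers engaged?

Model answer: A null result ordinarily raises doubts about statistical power, but the trial count is ample for the predicted difference.

The weaker point is that a small sample is isolated by suppressing something much larger, with no way of separating the two afterwards. Selective pulses have sloping edges, whose width scales roughly as the selected thickness divided by the time-bandwidth product. Covering a large region thus leaves a broad fringe of surviving signal.

Here the fringe includes cortex bending away from the line. A single readout position may combine superficial layers, deep layers and fluid, however fine the sampling. Real differences would shrink, and the team might wrongly decide that both tasks engage the same layers. They could conclude only that the pooled profiles are similar.

Vendor slabs can leave a line far broader than the console shows, by an amount that must be measured locally. Some set-ups deliver 7–9 mm at +4 mm, while others need overlapping slabs, and the reason is unsettled. The team should collect an unsaturated reference and phase-encoded profiles with functional timing, lowering the gap from about +4 mm and proceeding into overlap only while adequate centre signal persists. Since forcing these slabs to a true 4 mm sacrifices much of that signal, the hand knob warrants four custom bands. Two 15 mm bands with a time-bandwidth product of 19, placed 3 mm apart, can define a line of about 4 mm, while two 120 mm bands suppress the remainder with their soft edges kept well away.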